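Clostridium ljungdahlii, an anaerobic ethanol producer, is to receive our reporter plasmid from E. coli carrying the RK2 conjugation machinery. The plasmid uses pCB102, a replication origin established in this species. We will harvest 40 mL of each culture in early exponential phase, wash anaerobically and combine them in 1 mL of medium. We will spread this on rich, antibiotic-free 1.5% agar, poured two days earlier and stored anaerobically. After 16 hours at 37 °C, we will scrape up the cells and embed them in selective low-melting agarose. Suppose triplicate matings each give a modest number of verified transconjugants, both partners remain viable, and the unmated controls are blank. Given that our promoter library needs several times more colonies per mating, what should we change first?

Verified transconjugants tell me that transfer, replication and selection all work, so where are the remaining events being lost? Could pCB102 be failing to establish? It may do so occasionally, but it functions in this species, and nothing here justifies rebuilding the vector first. Could traces of oxygen be killing recipients? With anaerobic handling and both partners still viable, that seems an unlikely main limit.

What about restriction? Incoming DNA can be attacked according to its methylation, so the donor strain could matter. I cannot exclude that, but I do not know its methylation genotype, and restriction only acts after the cells have made productive contact.

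Is this really a mating on a solid surface, then? RK2 transfers much better between immobilised cells than in liquid. One millilitre on a standard nine-centimetre plate covers about 60 square centimetres, making a film roughly 170 micrometres deep, over a hundred cell widths. Even if nine tenths soaks in, there is still room to swim. Two-day-old 1.5% agar may absorb liquid slowly, and enclosed anaerobic storage can limit evaporation. C. ljungdahlii is motile, so a lingering film would let partners separate, and much of the 16 hours could effectively be spent in a poor liquid mating.

Would more cells or more time compensate? Eighty millilitres of culture should already supply around ten billion cells, enough to cover the plate once pressed together. Longer incubation would partly multiply existing transconjugants, adding colonies without adding library diversity. Removing free water should instead increase independent transfers.

My first change would be a firmer, drier mating surface, using about 2.5% agar dried until the suspension soaks in promptly. I am moderately confident that wetness is limiting, though less sure that the gain will be severalfold. Do the drying inside the anaerobic chamber, and split one cell mixture between the current and new plates in triplicate, keeping the load per plate unchanged, to measure the gain before committing the library.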